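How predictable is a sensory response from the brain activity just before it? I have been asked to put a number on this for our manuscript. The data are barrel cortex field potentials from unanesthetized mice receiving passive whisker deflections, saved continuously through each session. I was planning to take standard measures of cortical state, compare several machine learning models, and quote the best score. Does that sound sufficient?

It could leave your number about a third too low. The standard synchronization measure counts only 1–5 Hz in its numerator, a holdover from anesthesia, although waking states differ well above that range. Every model you compare would inherit the same loss. Compare bands first, within each recording.

1. Hold back 30% of trials. Summarize the layer 4 response's opening 25 ms, relative to onset voltage, with two principal components.
2. Without filtering backward in time, subtract the mean at 1000–200 ms before onset from the mean of the final 10 ms to obtain level.
3. Compute power(a–b Hz)/power(1–50 Hz) over two prestimulus seconds, varying a upward from 1 Hz and b from 5 to at least 40 Hz. Optima typically fall near 1–27 Hz.
4. Feed level and ratio to a support vector machine that classifies weight quintiles, and predict their means. Pick the band by five-fold cross-validation on training trials.
5. Quote held-out variance explained alongside the band. Check that it exceeds the 1–5 Hz score by two resampling standard errors and disappears with shuffling.

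One well-placed channel should suffice.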